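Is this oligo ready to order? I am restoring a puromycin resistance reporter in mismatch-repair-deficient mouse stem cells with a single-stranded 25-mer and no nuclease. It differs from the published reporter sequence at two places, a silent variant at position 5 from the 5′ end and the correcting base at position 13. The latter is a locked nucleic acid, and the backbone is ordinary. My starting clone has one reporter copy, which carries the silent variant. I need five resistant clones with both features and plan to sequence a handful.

Yes, order it as it is.

Two changes in one oligo cause trouble when the oligo has to deliver a new base in its 5′ arm. The first six to eight nucleotides are apparently removed by an endonuclease after annealing, so most resistant colonies receive only the central edit. In that case, you would put three phosphorothioate linkages immediately 3′ of the outer change.

However, your starting clone already has the silent variant in its only reporter copy. Position 5 therefore matches the chromosome, and your oligo makes just one substitution. If its 5′ arm is trimmed, that stretch is copied from a template that already holds the variant. You get the same base either way, so backbone protection has nothing to rescue.

Treat this as a routine single edit. Transfect, include a no-oligo control to check background resistance, and select in puromycin. Pick your five colonies plus a few spares, and sequence across the site to confirm the correction and exclude stray changes. There is no need for an enlarged screen.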